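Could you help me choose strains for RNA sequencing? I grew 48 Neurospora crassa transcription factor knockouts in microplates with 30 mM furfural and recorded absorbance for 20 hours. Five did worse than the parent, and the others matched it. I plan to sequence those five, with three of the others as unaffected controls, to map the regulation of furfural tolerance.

Test all 48 on agar before choosing, because an "unaffected" control could be sensitive there. How often this happens is unknown. Spot equal inocula in triplicate, alongside the parent, at 0, 30 and 60 mM, and follow radii for several days. Fit extension rates once growth starts. Divide each knockout's treated/untreated rate ratio by the parent's; values below one suggest sensitivity. Score lag and germination separately, since either can change without extension changing. Treat reproducible defects in either format as hits, and choose controls that match the parent in both.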